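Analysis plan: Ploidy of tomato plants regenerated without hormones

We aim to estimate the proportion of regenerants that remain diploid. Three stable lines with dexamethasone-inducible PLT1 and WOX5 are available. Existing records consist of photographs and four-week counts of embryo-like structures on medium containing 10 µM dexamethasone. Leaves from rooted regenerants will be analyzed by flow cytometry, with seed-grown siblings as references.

The existing counts will not determine sample size, because structures induced on dexamethasone medium arrest at the globular stage and supply no plants to test. We will instead place an alginate bead loaded with 10 µM dexamethasone on the adaxial surface of each young cotyledon, on medium lacking hormones and inducer. Embryos will be fewer but able to mature, and cotyledonary ones will be grown on without dexamethasone. Since support for this method is qualitative, a pilot scoring rooted plants per explant will set the scale. We will then report the diploid fraction for each line.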